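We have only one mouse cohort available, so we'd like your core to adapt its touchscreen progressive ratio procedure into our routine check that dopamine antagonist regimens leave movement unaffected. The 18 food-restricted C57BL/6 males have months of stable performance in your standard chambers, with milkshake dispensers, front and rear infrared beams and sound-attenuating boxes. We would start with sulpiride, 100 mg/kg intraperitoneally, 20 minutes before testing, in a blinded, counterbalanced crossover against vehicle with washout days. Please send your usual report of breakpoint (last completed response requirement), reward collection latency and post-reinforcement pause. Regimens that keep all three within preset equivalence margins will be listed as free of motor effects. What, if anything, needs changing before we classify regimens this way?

Reusing one cohort is reasonable, because stable baselines, counterbalancing and washout address drift and carryover, while preset margins avoid mistaking a nonsignificant result for equivalence. The harder question is what equivalence on these three measures would establish.

Progressive ratio testing is built to measure willingness to work. Breakpoint and post-reinforcement pause both respond to motivation, so a dopamine antagonist could change them while leaving movement intact. That would wrongly withhold a listing, but would not put a harmful regimen on the list.

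A false pass is more serious, and collection latency is the main protection against it. In a motivation experiment, that latency usefully shows that the mouse can still reach the reward. Here it would have to certify movement generally. Yet it times a short, cued, heavily practised approach by a hungry animal, and such actions can survive dopamine blockade that reduces self-initiated movement. Months of training make this more plausible. A mouse could therefore move around considerably less while passing all three criteria.

The chambers already offer a more direct measure that the requested report omits. Front and rear beam breaks register activity beyond rewarded responses, without needing more animals. Totals would mislead if sessions end when responding stops, so rates over a common period are needed. Timing also matters, because sulpiride enters the brain slowly, and a short session starting at 20 minutes could finish before its effect peaks.

The classification rule should therefore change before use. Make equivalence in front and rear beam-break rates the primary requirement, with the three task measures as supporting information. Record for a fixed period long enough to cover the expected peak effect, and confirm once that a mildly motor-suppressing treatment fails the test. List passing regimens as having no detectable effect on chamber locomotion at the dose and times tested.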